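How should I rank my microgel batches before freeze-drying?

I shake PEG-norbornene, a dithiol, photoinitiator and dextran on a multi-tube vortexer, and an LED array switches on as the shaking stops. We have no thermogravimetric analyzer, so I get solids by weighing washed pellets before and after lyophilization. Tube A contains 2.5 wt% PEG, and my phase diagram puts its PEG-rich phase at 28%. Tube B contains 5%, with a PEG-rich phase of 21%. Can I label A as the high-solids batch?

Best answer: That label would probably put your tubes in the wrong order. The 28% and 21% figures apply at equilibrium. Hard shaking seems to blend the phases partly, and your LEDs set the gel before they recover. Pellet solids then follow the PEG concentration of the whole tube, so expect B to be higher, though by less than double.

To calibrate, add a tube near 3.5% PEG, keeping every recipe well inside the two-phase region with excess dextran-rich phase. Illuminate all tubes together, because one left standing for half an hour or so can come out denser. Wash thoroughly in water, since leftover dextran and salt count as dry mass. Swell and spin the pellets identically, then divide dry weight by wet weight. Fit solids = a + b × overall PEG, and interpolate. These values include water between particles, so they understate the concentration within them.

This behavior rests on little data, so try two recipes with matching overall PEG on different tie-lines. Similar solids support it, whereas solids that follow the endpoints suggest your process is nearer equilibrium.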